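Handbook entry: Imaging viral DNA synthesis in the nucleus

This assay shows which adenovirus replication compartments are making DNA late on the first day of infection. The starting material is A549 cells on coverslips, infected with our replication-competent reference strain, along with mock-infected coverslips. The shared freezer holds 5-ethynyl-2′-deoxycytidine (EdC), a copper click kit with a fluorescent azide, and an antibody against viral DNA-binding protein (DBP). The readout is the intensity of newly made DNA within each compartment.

Use EdC with the copper click kit as usual. EdC fails to label adenoviral DNA usefully in the complementing lines HEK293 and HER911, which call for 5-vinyl-2′-deoxyuridine and an intercalating acridine orange–tetrazine. This assay labels in A549 cells, where EdC works.

1. Add 2.5 µM EdC from 16 to 20 hours after infection, when viral DNA synthesis is well under way. Leave one infected coverslip without it to establish background.
2. Fix for 15 minutes in 3% paraformaldehyde to preserve the compartments.
3. Quench for 10 minutes in 25 mM ammonium chloride to neutralize leftover aldehyde.
4. Treat with 0.5% Triton X-100 for 5 minutes so that reagents can reach the nucleus.
5. Perform the azide reaction according to the kit instructions. Mix it just before use, because the copper catalyst oxidizes in air.
6. Immunostain DBP in a separate color, since host DNA can also incorporate EdC.
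7. Measure click intensity inside DBP regions and subtract the no-EdC background, so that nonspecific dye is not counted as synthesis.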